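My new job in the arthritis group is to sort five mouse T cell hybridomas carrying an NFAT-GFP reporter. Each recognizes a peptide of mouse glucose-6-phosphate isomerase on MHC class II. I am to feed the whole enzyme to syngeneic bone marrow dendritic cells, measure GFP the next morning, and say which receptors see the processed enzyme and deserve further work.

This is a glycolytic enzyme, so my dendritic cells make it and may already present it. A good hybridoma could glow in unfed wells and fail a fold-change cutoff. I will give unfed cells class II blocking antibody or isotype, each at 10 µg/mL, and subtract blocked from isotype percent GFP-positive. A clear drop means I keep that line and measure fed minus unfed on monocytes, whose baseline may be lower. Blockade cannot identify the peptide, so I would need a knockdown before crediting the cells' own enzyme.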